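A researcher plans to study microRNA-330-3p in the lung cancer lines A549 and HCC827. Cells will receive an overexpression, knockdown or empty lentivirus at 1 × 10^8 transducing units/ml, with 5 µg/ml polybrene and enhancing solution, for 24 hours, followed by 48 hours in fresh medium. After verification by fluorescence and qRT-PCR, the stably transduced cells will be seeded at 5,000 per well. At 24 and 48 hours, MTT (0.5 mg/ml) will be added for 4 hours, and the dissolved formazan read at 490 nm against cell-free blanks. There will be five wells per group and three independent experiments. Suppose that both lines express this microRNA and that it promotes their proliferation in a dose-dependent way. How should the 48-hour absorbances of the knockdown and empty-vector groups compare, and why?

MTT absorbance reflects the number of viable cells multiplied by their reducing activity, so the comparison holds if the groups differ mainly in the microRNA and the signal still follows cell number.

Transduction itself could alter growth through polybrene toxicity, viral entry, integration or fluorescent protein expression. However, the empty-vector cells receive the same titre, additives and recovery period, and both groups are reseeded at equal numbers. Shared effects should therefore largely cancel. To reverse the result, the control virus would need to impose an extra growth penalty larger than the effect of knockdown. Matched titres make that unlikely, and the fluorescence check would expose a large mismatch in delivery. Transduction would be a much greater concern if the reference were untransduced cells.

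A second possibility is that the control wells reach confluence or saturate the assay, letting the knockdown wells catch up. With rough doubling times of one day for A549 and somewhat longer for HCC827, 5,000 cells become about 10,000–20,000 by 48 hours. That is generally below confluence in a 96-well plate and within a usable MTT range. Reading at 490 nm, off the formazan peak, lowers both signals proportionally. Slight flattening at the upper end could narrow the gap but would not reverse it.

The knockdown wells should therefore have a lower blank-corrected absorbance than the empty-vector wells at 48 hours in both lines. Reducing an endogenous microRNA that promotes proliferation in a dose-dependent way slows division, leaving fewer cells to make formazan. The gap should usually be clearer than at 24 hours because the growth difference accumulates, and its size will depend on the extent of knockdown in each line.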